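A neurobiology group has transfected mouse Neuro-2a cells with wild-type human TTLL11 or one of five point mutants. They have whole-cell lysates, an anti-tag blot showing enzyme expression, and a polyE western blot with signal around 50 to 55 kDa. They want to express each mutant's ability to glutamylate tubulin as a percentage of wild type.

Locate α- and β-tubulin with their own antibodies, and count only the polyE signal that coincides with them. The reason follows from what contributes to each lane.

PolyE detects glutamate chains on any protein. In HEK293T cells, TTLL11 also modifies an unidentified substrate that runs between α and β and stays glutamylated when microtubule binding is impaired. That evidence comes from qualitative overexpression blots, so establish the pattern afresh in Neuro-2a.

Let B be background, T the tubulin signal added by wild type, and M the added middle signal. If a mutant has true relative activity r and leaves M unchanged, a box around the whole region contains:

- B for empty vector.
- B + T + M for wild type.
- B + rT + M for the mutant.

Subtracting background and dividing by wild type gives (rT + M)/(T + M). With f = M/(T + M), this becomes **f + (1 − f)r**. Background cancels, but M survives because TTLL11 produces it. If f were one half, a mutant inactive on tubulin would appear half active. Mistaking the middle band for β gives M/M, or apparently full activity.

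To recover r, keep M out of the measurement:

1. Include wild type, empty vector, inactive E441G and binding-defective I594W.
2. Load within the linear range of a wild-type dilution series.
3. Use a 10% gel with 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% SDS, such as Sigma L5750. Run in 50 mM Tris, 384 mM glycine and 0.1% SDS, initially at 150 V for 80 minutes.
4. Overlay polyE with both tubulin stains, looking for an intervening band that persists with I594W.
5. Box each band separately, rerunning if they overlap.
6. If β responds to wild type in these cells, calculate R = β polyE/total tubulin. At comparable enzyme expression, r = (R_mutant − R_empty)/(R_wild-type − R_empty). Report any middle band separately.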